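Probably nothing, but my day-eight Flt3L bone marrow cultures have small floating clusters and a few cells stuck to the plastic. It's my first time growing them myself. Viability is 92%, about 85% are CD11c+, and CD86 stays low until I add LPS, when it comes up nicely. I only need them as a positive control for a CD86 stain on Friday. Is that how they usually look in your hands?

Yes, that's how they should look at day eight. Flt3L cultures are mostly small, round cells, floating singly or in loose clusters, with a scattering of adherent, macrophage-like cells underneath. Your viability and CD11c numbers are good, and low CD86 that rises with LPS is exactly what you need.

For Friday, repeat the LPS treatment that worked, or give 100 ng/ml on Thursday for 16 to 20 hours, keeping an untreated well for comparison. They're usually at their best around days eight to ten. If the medium yellows before then, gently replace half with fresh medium containing Flt3L. Otherwise leave them alone, since rough handling can raise CD86 by itself.

Harvest by gentle pipetting and leave the stuck cells behind. About 200,000 cells per tube is plenty, with Fc block, a viability dye and a CD86 FMO. Don't worry if some stay dimmer after LPS, as these cultures include plasmacytoid DCs, which respond weakly to it.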